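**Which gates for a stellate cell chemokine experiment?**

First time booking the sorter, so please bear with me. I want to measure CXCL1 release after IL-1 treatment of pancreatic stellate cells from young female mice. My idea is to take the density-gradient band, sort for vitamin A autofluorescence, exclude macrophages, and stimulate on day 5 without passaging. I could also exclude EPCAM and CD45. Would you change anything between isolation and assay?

**Best answer**

Yes. Add a positive SCA1 gate, and count mesothelial cells on the day you stimulate.

Gradient cultures from mice like yours contain mesothelium from the pancreatic surface along with fibroblasts. It generally lacks EPCAM and CD45, so your extra exclusions would miss it. Retinoid fluorescence is no assurance either. The isolation method passes that check, although the readings behind that statement are not paired with a mesothelial marker. PCR for Pdgfra, Pdpn or Fabp4 won't help, since both cell types express them.

**On isolation day**

1. Put the fresh isolate on ice for 5 minutes, then stain with anti-SCA1-PE and anti-F4/80-PECy5.
2. Gate retinoid-positive events in the indo-1 violet channel, drop the F4/80-positive ones, and collect those positive for SCA1. This is a workable selection against mesothelium. The sort may activate your cells, so draw the vehicle and IL-1 groups from the same sorted pool.
3. Plate 5.0 × 10^5 cells per 35 mm dish in DMEM/F12 with 10% FCS and 1% antibiotics. Put some on chamber slides too.

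**During culture**

4. Feed with fresh medium on days 2 and 4, and don't passage.

**On day 5**

5. As you start the stimulation, fix the slides for 15 minutes in 4% paraformaldehyde. Permeabilize for 5 minutes in 0.4% Triton X-100.
6. Leave anti-GPM6A (mesothelium) and anti-SCA1 (fibroblasts) on overnight at 4°C. Include a mesothelial positive control, or you won't be able to tell a clean culture from a failed stain.
7. Next day, apply secondaries for 2 hours at room temperature, counterstain, and divide each positive count by total nuclei.

Don't move the fixation earlier for convenience. The contaminating cells may share the stellate cells' density or may grow out from a few stragglers, and a day-5 count catches them either way.

Book the sort with SCA1 in the panel, and give both percentages with each preparation's CXCL1 result.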